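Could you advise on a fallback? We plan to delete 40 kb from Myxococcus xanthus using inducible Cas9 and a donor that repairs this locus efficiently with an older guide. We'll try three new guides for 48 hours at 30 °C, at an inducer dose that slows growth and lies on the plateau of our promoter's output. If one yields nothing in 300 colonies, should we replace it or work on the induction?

Poor repair would be most people's first suspect, but your donor already works at this locus.

You would, however, be rejecting a guide on one test strength, and an input that suffices for good performers can leave modest ones invisible. With copper-induced Cas9 held low enough to permit growth, weak guides can yield nothing, probably for lack of nuclease. A brief pulse at several times the growth-arresting dose can then uncover deletions.

That rescue requires a promoter with output to spare. Yours is already on its plateau, so extra inducer would make no extra Cas9.

Replace the guide and keep your 48-hour induction. Record its frequency as below about 1%, screen the replacement in the same way, and confirm candidates by sequencing and by PCR from outside the homology arms.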